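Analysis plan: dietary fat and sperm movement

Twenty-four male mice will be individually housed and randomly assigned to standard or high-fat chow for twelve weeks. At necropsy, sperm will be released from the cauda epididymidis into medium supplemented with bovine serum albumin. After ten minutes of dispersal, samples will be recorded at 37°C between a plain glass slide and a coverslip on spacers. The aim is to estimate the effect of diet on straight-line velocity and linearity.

The standard chamber and analysis will be used. Surface attachment would require a different design if samples were ejaculated, including those recovered from the uterus. Most such mouse sperm initially adhere to glass by their heads regardless of added albumin, and their continued beating lets them enter the analysis as apparently slow cells. They require a nonadhesive surface confirmed with fresh ejaculated material. Here, every sample is epididymal and suspended in albumin, so little adhesion is expected and neither a coating nor a coating pilot is warranted.

An analyst blinded to diet will perform routine video review for drift, debris and tracking errors, applying the same motility threshold throughout. Straight-line velocity will be the distance between a track's first and last positions divided by its duration. Linearity will be that velocity divided by curvilinear velocity.

Both outcomes will be averaged over motile tracks within each male, the experimental unit. Diets will be compared using Welch's t-test, and mean differences will be reported with 95% confidence intervals and interpreted as differences in swimming.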